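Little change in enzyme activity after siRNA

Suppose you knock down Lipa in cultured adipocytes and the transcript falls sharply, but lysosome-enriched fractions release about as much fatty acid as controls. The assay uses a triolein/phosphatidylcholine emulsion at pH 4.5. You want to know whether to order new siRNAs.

Declaring the knockdown a failure could waste working reagents. In liver fractions, phosphatidylcholine-only emulsions can hide even total loss of lysosomal acid lipase, which is reason enough to check in adipocytes.

Try phosphatidylinositol first. Keep triolein at 300 µM and phospholipid at 45 µM, but replace a quarter of the phosphatidylcholine, by moles, with phosphatidylinositol. Assay knockdown and control on both emulsions, adding 20 µM Lalistat 2 to parallel tubes to show this enzyme's share. If neither gives a difference, verify the knockdown and substrate. If phosphatidylinositol opens a gap, keep your siRNAs and adopt that emulsion.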